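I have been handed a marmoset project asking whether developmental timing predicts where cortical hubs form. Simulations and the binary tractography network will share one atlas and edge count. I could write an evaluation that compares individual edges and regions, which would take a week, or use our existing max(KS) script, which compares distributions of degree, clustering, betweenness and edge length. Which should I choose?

Differences in parcellation often spoil such comparisons, but the shared atlas removes them. What separates my options is that the quicker one discards identity. Once labels are thrown away, an error counts only insofar as it changes the overall statistics, and some important errors scarcely do.

In human connectomes, those are errors in long edges. Rewiring them at matched length shifts hubs more than rewiring short edges, yet max(KS) responds more to the short ones, probably through the triangles they close. I suspect that marmosets are similar. If so, the script could tell me that timing works when the hubs are in the wrong lobes.

I will spend the week, since a score that mainly rewards short-range structure can't establish long-range accuracy. The new code will give degree rank correlation and, for length bands suited to marmosets, the proportions of true edges found and of generated edges that are false. To test my suspicion, I will also average about 30 runs each of shortest-first, longest-first and random length-matched rewiring, watching both score and degree correlation. Any claim about hubs will rest on that correlation and on recovery in the longest band.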